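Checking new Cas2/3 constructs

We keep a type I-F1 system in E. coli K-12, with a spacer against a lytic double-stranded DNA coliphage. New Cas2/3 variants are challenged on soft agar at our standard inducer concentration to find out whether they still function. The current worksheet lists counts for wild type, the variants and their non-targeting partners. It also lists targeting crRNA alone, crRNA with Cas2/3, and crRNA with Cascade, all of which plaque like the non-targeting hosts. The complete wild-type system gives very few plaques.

A plaque forms when one infection spreads through the lawn, so anything that interrupts the phage's cycle can lower the count. Sometimes binding is enough. Type I-F1 Cascade can suppress M13 without Cas2/3, making dead variants appear healthy and calling for a plasmid transformation assay scored against Cascade alone. On this worksheet, however, Cascade with its crRNA gives no protection. These plaques do test Cas2/3 function, so score them normally.

1. Use counts from hosts grown and induced alike and challenged with the same phage stock. This keeps differences in handling from being attributed to the variant.

2. Choose dilutions with well-separated plaques, because merged plaques cause undercounting. Where none appear, record the detection limit instead of zero.

3. Calculate titre as plaque count divided by the product of millilitres plated and dilution. This puts all plates on one scale.

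4. Divide the titre on each targeting host by that on its non-targeting partner. The result is efficiency of plating, which allows for effects of the construct unrelated to targeting.

5. Collect at least three independent experiments and summarise the log-transformed ratios. Repeated plates from one culture capture too little of the real variation.

6. Place each variant between wild type and the existing Cascade-only host. A match to wild type means function is retained under these conditions, a match to Cascade alone means none is detected, and a reproducible intermediate value means partial function. Leave differences within the scatter unranked.

7. Report the result as Cas2/3-dependent protection, naming the phage, spacer and induction level. Counts cannot tell whether a defective variant fails in folding, recruitment, unwinding or cutting.

8. Repeat the component controls whenever the system, target or expression level changes, because the dependence on Cas2/3 has been shown only for this setup.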